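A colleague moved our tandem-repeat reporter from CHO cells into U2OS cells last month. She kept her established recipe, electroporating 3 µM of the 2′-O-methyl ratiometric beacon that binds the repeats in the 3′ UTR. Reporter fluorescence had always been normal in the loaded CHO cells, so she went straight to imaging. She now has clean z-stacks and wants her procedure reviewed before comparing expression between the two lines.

Choose the dose afresh for U2OS, taking the lowest one that gives full detection without altering expression. Beacons of this kind can increase reporter mRNA and protein in one line while leaving another untouched. Her CHO experience therefore does not transfer, and at 3 µM an apparent difference between lines could come from the probe.

She needs two separate tests across 0.05-5 µM. For detection, she should fix cells 5 hours after loading, perform coding-region single-molecule FISH, and locate spots independently in each channel in 3D. Dividing matches by beacon spots shows how many are real, while dividing by FISH spots shows where recovery levels off.

For perturbation, she should compare each dose with a probe-free electroporation, using RT-qPCR and flow cytometry at her imaging time and at 24 hours. FISH agreement cannot replace this, since any extra transcripts appear in both channels.

A suitable dose will probably lie near 0.4-0.8 µM. That range rests on little evidence, and the effect at early times is uncertain, so her own controls should decide whether the existing stacks are usable.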